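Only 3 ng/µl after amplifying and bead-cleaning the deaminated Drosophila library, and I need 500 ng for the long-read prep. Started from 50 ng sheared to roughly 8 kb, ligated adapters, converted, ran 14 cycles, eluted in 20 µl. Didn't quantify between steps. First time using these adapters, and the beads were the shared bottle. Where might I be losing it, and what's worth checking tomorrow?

My best bet is poor amplification, with bead losses next. You have 60 ng, and even 1 ng of usable template should give more after 14 reasonably efficient cycles.

1. Check the adapters first. Their cytosines must be protected from your deaminase, or the primers must match the converted sequence. Otherwise, conversion destroys the primer sites.
2. Confirm that the polymerase tolerates uracil. Standard Q5 and Phusion stall, so use Q5U or LongAmp Taq, allowing 8 to 10 minutes for extension.
3. Test the beads on 100 ng of sheared DNA beside a fresh lot, expecting roughly 70% recovery or better. Resuspend thoroughly, use fresh 80% ethanol, avoid overdrying and elute for 10 to 15 minutes at 37 °C.
4. If those pass, suspect ligation. Check end repair and overhang compatibility, then try adapter PCR on ligated, unconverted DNA with matching primers.

Tomorrow, size 1 µl on a TapeStation or similar, and reamplify 5 ng for 8 cycles, measuring by Qubit before and after cleanup. That separates PCR failure from bead loss.

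If long fragments amplify poorly despite those checks, try replacing half the dCTP with 5-methyl-dCTP (100 µM each). It can rescue long PCR after enzymatic deamination, possibly by stabilizing AT-rich DNA. The benefit for whole libraries is uncertain, so run ordinary dNTPs alongside, and check that the added methylation doesn't upset your basecalling.

If the product is long and amplifies well, split half the library among four reactions and run 6 to 8 cycles to reach 500 ng, accepting more duplicates. If it's short, or you need deep genome coverage, remake it from 100 to 200 ng, saving an aliquot at each step.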